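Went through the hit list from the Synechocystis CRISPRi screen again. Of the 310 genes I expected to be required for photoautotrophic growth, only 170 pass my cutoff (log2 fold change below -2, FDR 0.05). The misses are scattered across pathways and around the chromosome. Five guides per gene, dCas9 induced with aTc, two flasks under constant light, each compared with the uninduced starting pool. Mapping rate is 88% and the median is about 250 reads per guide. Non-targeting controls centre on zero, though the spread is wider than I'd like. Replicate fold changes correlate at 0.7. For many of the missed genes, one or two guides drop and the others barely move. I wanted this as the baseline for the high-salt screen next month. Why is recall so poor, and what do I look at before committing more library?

Most likely, many of your guides repress weakly, and the gene score averages them with the one or two that work. Too few generations would compound that. A correlation of 0.7 and 250 reads per guide are workable, so I wouldn't start by sequencing deeper.

1. Check guide design first, using the data you have. Plot depletion for the 310 genes against distance from the transcription start and target strand. Good guides generally bind the non-template strand early in the gene. If failures follow position or strand, filter on those rules. Also try scoring the best two guides, building the null from random sets of five non-targeting guides scored identically. Better recall without more false positives supports this explanation.

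2. Selection may be too short or induction may have faded. Protein must dilute out before growth slows, and aTc degrades in light. If even ribosomal guides drop only modestly, or you had fewer than about eight doublings, this is probably contributing. Run 10 to 15 generations, keep cultures dilute to limit self-shading, and replenish aTc every two or three days.

3. A bottleneck could explain the wide controls and cost you significance. See whether missed genes fail on fold change or only on FDR, and whether control outliers have low starting counts or disagree between flasks. If so, keep 1,000 cells per guide at transfers, increase PCR template, allowing for polyploidy, and add a third flask.

4. Some expected genes won't reach -2 because partial knockdown leaves enough protein, particularly if your list comes from knockouts. Check too whether their guides were already scarce at the start, which suggests leaky repression.

Before committing the library, follow a few strong and failed guides individually by growth and RT-qPCR. If the failed ones don't repress despite fresh inducer, order a supplementary pool for poorly covered genes. Otherwise, go ahead with the longer protocol. Either way, run induced normal-salt flasks alongside the high-salt ones, matched for generations, and use those as your baseline.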